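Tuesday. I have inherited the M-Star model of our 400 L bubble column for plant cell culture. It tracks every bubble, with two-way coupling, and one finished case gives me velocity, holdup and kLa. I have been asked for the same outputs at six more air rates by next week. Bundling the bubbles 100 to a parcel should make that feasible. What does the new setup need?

Only bubbles move this liquid, so I must preserve their total push. Matching air rate and diameter won't ensure that, because parcel force is one bubble's force times N^n. If our M-Star version defaults to a third-law coupling exponent of n = 0.5, my 100 bubbles will push like ten. I would lose over half the circulation, while lingering gas kept kLa looking respectable.

I'll set n = 1 and repeat the finished case first, comparing velocity itself. For a plant-sized column, I'd need to recheck stability at that setting.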